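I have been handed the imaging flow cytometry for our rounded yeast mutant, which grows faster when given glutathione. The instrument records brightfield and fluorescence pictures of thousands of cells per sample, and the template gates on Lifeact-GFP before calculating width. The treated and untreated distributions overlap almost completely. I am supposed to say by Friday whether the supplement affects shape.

Every cell in that gate carries Lifeact, which can itself partly correct an actin mutant's shape. More events cannot reveal a response the reporter has already used up. I will gate on brightfield and run wild type and mutant, tagged and untagged, with and without glutathione. Per biological replicate, rescue is untreated minus treated width, and masking is untagged minus tagged rescue, reported with a confidence interval. Evidence for masking is thin, so this comparison decides. I will also try deleting a degrading enzyme, since stronger rescue would implicate intact glutathione.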